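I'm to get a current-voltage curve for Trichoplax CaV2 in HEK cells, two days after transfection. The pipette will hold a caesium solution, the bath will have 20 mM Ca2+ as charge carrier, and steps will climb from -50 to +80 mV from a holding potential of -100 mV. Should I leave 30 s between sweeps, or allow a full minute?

All the points will come from one cell in a fixed order. Whenever a response weakens with repeated testing, such a design shortchanges whatever comes last. Here that would be the positive voltages, and my peak would probably land too far negative.

This channel does have such a habit. Its Ba2+ currents shrink from pulse to pulse, for unknown reasons, even with 60 s rests at -100 mV. A curve in Ba2+ would need a 50 ms prepulse to -200 mV immediately before every step to stop the decline.

But that behaviour needs Ba2+, and my current will be carried by Ca2+. Trichoplax CaV2 Ca2+ currents are stable with 30 s rests, so late steps will be read as fairly as early ones. A full minute would only double the time for which each seal has to last. I'll run the ordinary ascending series at 30 s, with no prepulse.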